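When does a trusted rule stop applying? Chemists use copper to strip sulfur from sediment extracts, and are warned that it degrades some pesticides. The warning concerns fine powder. Coarse granules, acid-activated and well rinsed, preserve those pesticides well in solvent, probably because less metal is exposed. A rule can outlive the property that made it true, and make a substitute seem just like the original.

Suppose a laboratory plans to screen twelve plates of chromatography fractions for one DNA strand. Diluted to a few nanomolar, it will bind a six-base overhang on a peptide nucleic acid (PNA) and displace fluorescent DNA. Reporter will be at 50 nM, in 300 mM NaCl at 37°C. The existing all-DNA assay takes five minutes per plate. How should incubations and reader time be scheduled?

The timetable depends on a speed established for different ingredients, and will reproduce that speed on paper whatever the new ones do. DNA corresponds to the powder and PNA to the granules, although this time the inherited expectation is too cheerful. Plates would be read unfinished, and fractions containing product could be thrown away.

Under these conditions, PNA lacks DNA's plateau near six overhang bases. Displacement gets faster through ten, and even there only approaches 10⁵ M⁻¹s⁻¹, a tenth of DNA's rate. Order the ten-base version and allow 8 to 26 minutes for 90% signal. Follow a pure standard for at least an hour first. Then stagger the plates five minutes apart in a 37°C incubator, giving each the same wait, provisionally an hour, adjusted to that standard's curve.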